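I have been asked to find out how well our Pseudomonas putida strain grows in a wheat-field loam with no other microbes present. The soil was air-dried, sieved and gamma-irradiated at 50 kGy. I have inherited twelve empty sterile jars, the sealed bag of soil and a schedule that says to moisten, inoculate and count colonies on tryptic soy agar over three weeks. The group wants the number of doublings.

I cannot assume that even 50 kGy sterilized this loam. Resistant bacteria such as Deinococcus can survive in dry soil, multiply after wetting and inflate my counts. First I will incubate moistened, uninoculated samples, plate them at intervals and keep the plates at least a week. If anything grows, I will autoclave the soil in its jars and retest. Replicate uninoculated jars will then accompany every sampling, including the last, and I will check each colony type by strain-specific PCR. Only once survivors are ruled out can I convert total counts into doublings.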